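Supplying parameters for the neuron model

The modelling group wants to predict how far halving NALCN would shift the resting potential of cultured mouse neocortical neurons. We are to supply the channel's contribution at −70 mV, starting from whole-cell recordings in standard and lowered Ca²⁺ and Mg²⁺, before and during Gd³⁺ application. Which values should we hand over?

A parameter taken straight from −70 mV could make NALCN look irrelevant in the model. The response reverses near −60 mV, so its smallness at rest does not establish that NALCN is small.

1. Include 1 µM TTX, because voltage-gated sodium channels otherwise dominate the response.
2. Step between −100 and −50 mV in all four baths to reveal the curve's shape.
3. Compute D(V) as the low-minus-standard difference without Gd³⁺, less that with it, to remove insensitive currents.
4. If D reverses well below 0 mV or shows time-dependent outward current, take 0.7 × D(−100). Contamination appears minimal there, and the factor adjusts for driving force.
5. Require a plateau in D(V)/V and no inward decay at the most negative steps, since scaling assumes pure, ohmic NALCN. Otherwise, mark the parameter unresolved.
6. Monitor seals and verify by knockout or knockdown, because seal leak can mimic the signal.

Hand over the net and scaled currents, labelled as responses to lowered divalents. Have the modellers explore values both above and below the estimate, since it is no upper limit.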